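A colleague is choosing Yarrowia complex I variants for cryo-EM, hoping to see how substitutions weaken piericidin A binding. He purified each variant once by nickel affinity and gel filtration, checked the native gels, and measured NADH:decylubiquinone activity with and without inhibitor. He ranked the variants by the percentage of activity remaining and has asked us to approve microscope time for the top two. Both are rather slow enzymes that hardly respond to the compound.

Ranking by the fraction of NADH activity that survives inhibition is the usual approach, but here it can put dead enzymes first. Yarrowia's alternative dehydrogenase, NDH2, sometimes persists through both columns, even when native gels look homogeneous. Piericidin does not inhibit it. The less active the complex I, the larger the share of the signal NDH2 supplies, and the more resistant the sample appears.

The ranking needs to be redone with deamino-NADH (dNADH), a complex I substrate that NDH2 scarcely oxidizes. Carryover is too variable for a common correction, and subtracting the inhibitor-insensitive rate would remove the very property he is seeking.

1. Examine all preparations on SDS-PAGE for an additional band at roughly 60 kDa, confirming it by mass spectrometry if needed.
2. Dilute each to 0.5 µg/mL at 32 °C in 20 mM Tris-HCl (pH 7.5) containing 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS.
3. Supply 200 µM decylubiquinone, and give half the wells 1 µM piericidin A.
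4. Initiate with 200 µM dNADH, keeping matched NADH wells to expose contamination.
5. Convert the linear A340 minus A380 slope to µmol/min/mg using |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × cm of path × mg/mL of enzyme).

He should compare absolute rates with inhibited wild type before calculating any percentages. An inactive variant can still read about 0.5 µmol/min/mg, so he needs his own baseline. If a candidate sits there with and without piericidin, it has no detectable activity, and this assay says nothing about its inhibitor binding. Normalizing to enzyme content will not change that. Resistance that shows up only with NADH points to NDH2.

Microscope time should go to variants whose inhibited dNADH rate is clearly above baseline and whose resistance holds up in a piericidin titration.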